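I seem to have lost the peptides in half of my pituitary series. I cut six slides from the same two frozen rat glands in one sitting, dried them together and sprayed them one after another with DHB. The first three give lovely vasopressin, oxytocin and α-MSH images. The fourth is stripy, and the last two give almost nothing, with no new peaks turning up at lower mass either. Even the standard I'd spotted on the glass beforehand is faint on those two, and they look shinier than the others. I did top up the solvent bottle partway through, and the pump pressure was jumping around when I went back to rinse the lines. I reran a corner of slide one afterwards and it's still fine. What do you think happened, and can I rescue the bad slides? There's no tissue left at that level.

You probably drew air into the sprayer line when you topped up, so slide four got intermittent matrix and the last two got very little. The jumping pressure, shiny surface and faint standard all fit. A partial DHB blockage is the runner-up. Either way, the peptides should still be there, and the chances of rescue are good.

Keep the slides dry and dark, or sealed at −80 °C for a longer wait, warming them before opening. Compare their crystal coverage with slide one under a microscope. Confirm that you topped up with the right solvent, then degas it and purge the pump until the pressure is steady. If pressure stays high, flush or clean the nozzle. Check the flow by timed collection, and coat a blank slide before risking tissue.

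Respray one of the last two without washing, starting with half your usual passes. Test the standard and a tissue edge, adding passes until the signal approaches slide one's, then do the other. If coverage is good but tissue signal stays weak, brief humid recrystallisation can improve extraction, at some risk of spreading the peptides.

Leave slide four until last, as its stripes may persist after a light recoat. Use the rescued slides for localisation, and be cautious about comparing their intensities with the first three.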